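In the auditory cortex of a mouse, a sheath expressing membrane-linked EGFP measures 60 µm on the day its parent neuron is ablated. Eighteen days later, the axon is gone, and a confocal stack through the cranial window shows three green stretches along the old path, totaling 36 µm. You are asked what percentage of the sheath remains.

**1. Is the answer 60%?**

That is probably a lower bound. Following axon death, thin membrane below confocal detection can still unite the bright stretches.

**2. How should you measure it?**

Use two-photon imaging throughout, with sensitivity set on degenerating sheaths. Include faint linking membrane, omitting only vanished ends and signal-free breaks longer than about 1.5 µm. Divide by baseline length and multiply by 100.

**3. Could you apply a correction factor instead?**

No established factor exists, because the evidence is qualitative. Estimate your instrument's shortfall by imaging affected and healthy sheaths in both modes back to back.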